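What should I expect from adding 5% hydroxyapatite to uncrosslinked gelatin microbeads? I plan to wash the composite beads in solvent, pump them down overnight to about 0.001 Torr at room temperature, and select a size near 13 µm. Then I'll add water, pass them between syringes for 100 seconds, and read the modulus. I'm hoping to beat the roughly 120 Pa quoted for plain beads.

You're hoping to read an effect of composition from a process that gives dry particles less than two minutes to become a gel. Over such an interval, stiffness partly reports how quickly water entered, and that can be set by the way the previous liquid was removed. A material with more to offer can still come out behind.

The figure you quote belongs to air-dried beads. Plain gelatin beads dried under high vacuum wet several times more slowly and lag in stiffening, although they have never been heated. They probably receive much of their shear before they become sticky. I can't say that a mineral-filled bead behaves identically, but yours still rely on gelatin surfaces to bond. I would suspect a reading below the composite's potential, which could persuade you that the filler is useless or harmful.

Since drying sets the wettability of plain beads, match it before judging the filler. Air-dry composite and plain beads in thin layers for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, and confirm constant mass. To settle the vacuum question, pump down a separate share of the composite and compare how fast a 20 µL droplet sinks in. Then mix three portions of that share immediately and three after 60 minutes in water, matching air content and cycles. Stiffer rested gels would point to delayed hydration. Until you know, give vacuum-dried beads the hour by default.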